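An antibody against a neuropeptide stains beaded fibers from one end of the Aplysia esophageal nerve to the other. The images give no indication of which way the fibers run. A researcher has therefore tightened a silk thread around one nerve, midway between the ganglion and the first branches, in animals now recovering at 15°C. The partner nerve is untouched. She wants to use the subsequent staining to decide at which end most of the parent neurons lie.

Let p be the fraction of normal staining contributed by peripheral neurons, leaving 1 − p from central neurons. Let s(t) be the fraction of staining that a disconnected axon retains at time t, assumed equal for both groups.

The thread disconnects peripheral axons on the ganglion side and central axons on the gut side. If connected axons stay unchanged, brightness relative to the matching untouched segment is:

Ganglion side = (1 − p) + p × s(t)

Gut side = p + (1 − p) × s(t)

While s remains near 1, both expressions equal about 1, whatever p is. Early tissue therefore says nothing about origin. Transport arguments would add an overnight buildup term, but that term may be undetectable. The decline in s probably follows degeneration instead, and it becomes dependable only at around three days.

She should therefore fix at 72 hours, stain both nerves together and find which segment has faded. Ganglion-side loss implies mostly peripheral neurons, and gut-side loss implies mostly central ones. Since s need not reach zero, the loss is not a direct measure of p. Its time course is poorly established, so a later sample is worthwhile.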